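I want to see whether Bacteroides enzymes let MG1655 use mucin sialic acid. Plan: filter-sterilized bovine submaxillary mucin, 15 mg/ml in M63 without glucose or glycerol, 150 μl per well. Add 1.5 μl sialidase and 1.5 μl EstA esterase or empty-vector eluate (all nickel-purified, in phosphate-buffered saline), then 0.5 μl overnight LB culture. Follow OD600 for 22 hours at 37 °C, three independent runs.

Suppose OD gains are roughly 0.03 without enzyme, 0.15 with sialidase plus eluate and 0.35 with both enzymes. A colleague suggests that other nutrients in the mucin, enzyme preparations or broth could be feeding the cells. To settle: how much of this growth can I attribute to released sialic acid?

The first consideration is how much growth each carbon source could support. Bovine submaxillary mucin is roughly 10 to 15% sialic acid, so the wells contain about 5 to 7 mM. That is enough for several tenths of an OD unit in a plate reader, so the observed gains are plausible.

Background nutrients would have to supply about ten times the no-enzyme growth to explain the highest value. The LB is already spent and is diluted 300-fold, and its contribution, together with anything directly usable in the mucin, is included in the 0.03. Each enzyme is diluted 100-fold from saline, so even a 1 mg/ml stock adds only about 10 μg/ml protein. The empty-vector eluate also controls for purification contaminants in the EstA comparison. Removing sialic acid exposes other sugars, but MG1655 lacks the secreted glycosidases to harvest them, and nickel-purified preparations are unlikely to supply enough such activity.

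A more substantial alternative is the acetate that EstA releases, which MG1655 can use. At roughly one O-acetyl group per sialic acid, it provides two carbons against eleven. Complete release and consumption might add roughly 0.05 to 0.1 OD. That could be a noticeable part of the 0.20 increment, but explaining all of it would require unusually extensive acetylation and efficient growth on acetate. EstA is also expected to make more sialic acid available to the sialidase.

Most of the growth above background can therefore reasonably be attributed to released sialic acid: nearly all of the 0.12 with sialidase, and probably most of the 0.32 with both enzymes, with a smaller share from acetate. The colleague's sources account for about 0.03. For an exact split, an EstA-only well would estimate the acetate contribution, and a nanA mutant given both enzymes would show how much growth remains without sialic acid catabolism.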